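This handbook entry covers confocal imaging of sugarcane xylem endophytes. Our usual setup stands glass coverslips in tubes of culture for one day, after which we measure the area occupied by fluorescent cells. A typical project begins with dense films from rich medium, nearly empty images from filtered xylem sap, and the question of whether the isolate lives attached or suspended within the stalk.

1. Test the coverslip surface before extending incubation or concluding that the isolate lives suspended. Vessels have cellulose-rich walls, and plain glass can understate attachment in sap severalfold.

2. Prepare carboxymethyl cellulose–dopamine in water at 0, 5, 10 and 20 mg/mL. The cellulose derivative imitates the wall, and dopamine anchors it.

3. Add 20 µL of 1 M NaOH per mL, immerse coverslips overnight at 37°C, and rinse three times. Alkali promotes anchoring, while rinsing removes loose polymer.

4. Check a spare with a water droplet. A contact angle near 15° indicates successful coating.

5. Incubate each surface in sap and rich medium from OD600 0.1 for 24 hours at 28°C. Record growth, because starvation also leaves coverslips empty.

6. Image at least ten fields per condition alongside cell-free coverslips, which reveal background fluorescence. Adopt the concentration giving the clearest separation.

7. Repeat with independent cultures, because this approach rests on limited evidence. A gain shows that the surface matters, although wettability or dopamine could explain it as well as cellulose.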